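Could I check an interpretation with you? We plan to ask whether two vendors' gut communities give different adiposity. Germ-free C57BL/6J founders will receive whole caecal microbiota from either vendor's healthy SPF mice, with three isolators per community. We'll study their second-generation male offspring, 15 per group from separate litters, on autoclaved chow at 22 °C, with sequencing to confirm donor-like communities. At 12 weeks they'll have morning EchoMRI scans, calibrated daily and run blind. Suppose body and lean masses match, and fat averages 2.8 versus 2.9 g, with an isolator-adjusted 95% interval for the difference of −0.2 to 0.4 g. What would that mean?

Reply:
The first thing that could undermine that comparison is the unit of replication, since mice sharing an isolator also share a microbial history. You have three isolators per community, separate litters and an interval that accounts for isolator, so the limited replication is already reflected in the uncertainty. Against 2.8 g of fat, it runs from about 7% less to 14% more in the second group.

A similar result could also arise if the communities had lost their differences during transfer and breeding. Some organisms may drop out, but whole caecal contents are a good inoculum, and your sequencing is there to confirm that the offspring remain donor-like. Using the second generation also means they were colonised from birth by colonised mothers, so the founders' germ-free development is unlikely to mask an effect.

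Could the measurement hide a difference? These are lean mice, but roughly 3 g of fat is ordinary for their age and comfortably within EchoMRI's range. Blinded morning scans with daily calibration leave little room for systematic bias, and random scan error is already in the interval. With body and lean masses matched, there is no difference in size to complicate the reading either.

Chow and housing at 22 °C, which is mildly cool for a mouse, both tend to keep fat stores modest. A high-fat diet or warmer room might give another answer, as might females or older animals. Those are separate questions, however, and your conditions are a reasonable setting for the one you asked. Nor is there any reason that two healthy communities must differ in their effect on fat, since different species can perform much the same fermentation.

I would read it, with good confidence, as an informative negative result: the two communities give similar adiposity in 12-week-old males under these conditions. Report the estimated difference of 0.1 g with its interval, which leaves room for a small effect but argues against one much beyond 0.4 g. That conclusion needs no additional experiment.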